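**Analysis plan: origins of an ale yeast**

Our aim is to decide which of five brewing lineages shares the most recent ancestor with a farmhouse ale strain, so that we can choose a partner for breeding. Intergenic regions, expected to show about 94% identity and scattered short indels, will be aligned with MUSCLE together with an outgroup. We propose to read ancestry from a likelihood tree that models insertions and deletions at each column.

The indel model must first earn its place. With ClustalW and small simulated trees this similar, alignment errors eliminate its topological advantage. Our own suspicion is that unrelated bases get forced together, and that MUSCLE is vulnerable too.

We will simulate 300 families matching our regions in length, divergence, gap lengths and plausible tree shape, then ungap them and realign with MUSCLE. We will compare correct-topology rates with indels modeled and with gaps missing. The breeding partner will come from the gaps-as-missing tree unless modeling indels leads by more than sampling error.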